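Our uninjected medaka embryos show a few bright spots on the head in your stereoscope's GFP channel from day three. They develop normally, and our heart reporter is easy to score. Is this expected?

Yes, this is expected. The spots are almost certainly leucophores, normal medaka pigment cells that autofluoresce strongly in the GFP channel. They appear around the brain at about this age, and you will see more over the head and along the body as the embryos develop.

If you want to confirm it, switch to the red filter set. Leucophores usually glow there too, whereas GFP should be largely confined to the green channel. Under reflected light, the same spots look white to orange.

Since your heart reporter is easy to score, there is nothing to change. Keep a few uninjected siblings alongside when screening, and take a picture at your usual exposure so that newcomers don't count head spots as positives. If you later need to score a faint signal in the brain, a bandpass GFP filter will reduce the glow, and a strain carrying the leucophore free mutation largely avoids it.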